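A 40 kDa band appears in DNA-damaged fibroblasts just as focal adhesion kinase fades. It looks like a cleavage fragment, but it is FRNK, a separately produced copy of the kinase's tail, and it can appear in cells lacking the full-length protein. What I take from this reading is that a plausible size can conceal a different source altogether.

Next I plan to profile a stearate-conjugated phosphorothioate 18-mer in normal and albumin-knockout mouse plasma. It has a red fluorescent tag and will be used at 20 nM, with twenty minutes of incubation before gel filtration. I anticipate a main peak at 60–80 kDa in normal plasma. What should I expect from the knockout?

I too am tempted to infer a source from a size. Albumin is my presumed parent protein, and another carrier could supply the peak without it, as FRNK supplies the band. Ignoring that would make me overpredict the lipoprotein signal.

With palmitate, the little evidence available says that removing albumin leaves the peak at 60–80 kDa, plausibly on histidine-rich glycoprotein. That protein binds without the lipid, so I suspect it will bind mine, although stearate could favour lipoproteins more.

I will measure Kd with and without stearate for histidine-rich glycoprotein, transferrin, albumin, HDL and LDL, then rank them by concentration over Kd for each plasma. Unlike FRNK, my carrier could change when the presumed source disappears, so I will do depletion and add-back in both plasmas before labelling either peak.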